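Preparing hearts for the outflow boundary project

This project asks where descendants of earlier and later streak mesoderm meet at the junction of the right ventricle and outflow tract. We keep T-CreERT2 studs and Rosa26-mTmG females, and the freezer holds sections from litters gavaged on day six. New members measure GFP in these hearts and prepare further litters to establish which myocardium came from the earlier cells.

1. Do not assign origin from the freezer sections alone. Tamoxifen acts for a day or more and T strengthens meanwhile, so early doses cover late-derived myocardium about threefold better. Dosing at E5 merely gives sparse label.

2. Stain streak-stage and bud-stage embryos together for the oestrogen receptor domain and compare nuclear signal at fixed settings. This checks the rise, although its link to efficiency remains correlative.

3. Establish onset by nuclear Cre and recombination PCR, and minimum persistence by dosing before T appears, because gavage time does not define the window.

4. Pair mice for two hours (E0) and stage parallel litters, because age predicts stage loosely.

5. Give 0.08 mg/g progressively later, including E7 plus 7 and plus 11 hours. This step matters most, because regions that lose GFP first left the streak first.

6. At E12.5, when all chambers are scorable, compare GFP area over myocardial area between regions of each heart. Low values may reflect poor recombination.

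7. Use Foxa2-CreERT2 at E6 plus 21 hours only when you need to exclude atria. It also marks outflow tract, so it cannot define this boundary.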